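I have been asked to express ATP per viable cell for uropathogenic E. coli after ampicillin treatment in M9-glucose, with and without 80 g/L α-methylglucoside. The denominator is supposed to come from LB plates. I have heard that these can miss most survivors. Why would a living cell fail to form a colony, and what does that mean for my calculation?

The loss occurs mainly during recovery after washout, but its cause has not been established. Damaged walls might leave cells fragile, the jump to rich medium might harm them, or the agar itself might be stressful.

I can plan without settling that. In the strain where this is known, plates fall about 50-fold below liquid counts and imaging in M9-glucose, while they match imaging with the additive. If mine behaves likewise, ATP per survivor would be inflated about 50-fold in just one arm, and I might mistake that for metabolism.

I need a most probable number count for both arms. I will run washed cells through triplicate serial dilutions, 50 µL into 450 µL of the matching medium without ampicillin. With evaporation limited, I will initially allow several hours of lag and about 28 doublings, then score growth against an MPN table.

The roughly fivefold uncertainty carries straight into my ratio. I will normalise to the liquid counts and interpret only differences much larger than that.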